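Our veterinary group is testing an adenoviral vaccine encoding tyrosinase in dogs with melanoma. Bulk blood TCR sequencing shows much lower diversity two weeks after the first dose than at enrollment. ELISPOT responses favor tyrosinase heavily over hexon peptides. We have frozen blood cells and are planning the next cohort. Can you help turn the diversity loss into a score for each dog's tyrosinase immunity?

That score could end up ranking responses to the adenoviral preparation. Hexon peptides sample only part of it, and ELISPOT misses cells that do not secrete the measured cytokine. A vector with no insert can narrow blood repertoires about as much as a vaccine. Falls of around tenfold are possible in mice, but the evidence is narrow and may not transfer to dogs.

The essential addition is a sequenced empty-vector arm, alongside standard care, with the same manufacture, dose, route and visits. Sample around every injection and subsample libraries to one depth. Compute D = exp(−Σ p ln p), where p is clonotype frequency, and compare the dogs' log10(D_after/D_before) values across arms. Only a greater loss with vaccine points to tyrosinase.

Examine recurring V/J preferences and the repertoire fraction in clones exceeding 1% too, as either might distinguish the arms better.

Restimulating your frozen cells with whole vector may expose overlooked responses, although it cannot replace that arm. If the arm is impractical, use ELISPOT for tyrosinase immunity and leave the diversity loss unattributed.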